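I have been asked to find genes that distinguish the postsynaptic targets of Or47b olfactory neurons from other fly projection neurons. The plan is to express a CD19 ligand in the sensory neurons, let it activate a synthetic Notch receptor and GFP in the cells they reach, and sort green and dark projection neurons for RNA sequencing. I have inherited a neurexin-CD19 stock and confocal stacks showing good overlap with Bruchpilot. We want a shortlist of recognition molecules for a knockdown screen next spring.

The shortlist depends on green meaning "synaptic partner", and dissociation will destroy the anatomy I need to check that. My stacks only show where the ligand is concentrated. Neurexin fusions can be enriched at active zones and still label projection neurons of other glomeruli, probably because leftover ligand activates receptors at nonsynaptic contacts. I would then be sequencing neighbors along with targets, so the ligand has to pass a test in intact brains first.

1. I will start with two other fusions, placing the CD19 extracellular domain after neuronal synaptobrevin's transmembrane segment or at syndecan's amino terminus. I will use a receptor carrying neuroligin's intracellular domain.
2. I will express each ligand in Or47b neurons, with the receptor restricted to projection neurons across many glomeruli. A membrane-bound reporter will show their dendrites.
3. I will count labeled uniglomerular neurons whose dendrites lie outside VA1v, the donor glomerulus. Any ligand that exceeds the background in flies lacking the ligand driver is out. This count decides whether we sort. Multiglomerular neurons get a separate tally.
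4. I will compare the labeled VA1v neurons with their known number and stain for tagged receptor. A true partner with little receptor could stay dark and end up in my comparison pool.
5. I will try one and two ligand copies, repeating the wrong-glomerulus count, since extra ligand can reveal missed partners.
6. I will record the fraction of hemispheres showing each partner with each ligand, and watch for syndecan labeling the donors in any cross where they also carry receptor.

The evidence for these fusions covers only a few glomeruli, and results differ between labs, so I need to see them pass in our own flies. Any unexpected partner stays a candidate until electron microscopy or paired recordings confirm it. I will book the sorter after the counts are in.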